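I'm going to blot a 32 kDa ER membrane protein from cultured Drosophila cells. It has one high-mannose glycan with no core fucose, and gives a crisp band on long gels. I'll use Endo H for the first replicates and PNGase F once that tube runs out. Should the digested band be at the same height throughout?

Insect glycans can resist PNGase F through core α1,3-fucose, but yours has none. You are, though, treating two almost identical products as interchangeable. How far a molecule travels isn't set by weight alone, so near twins can come apart, probably owing to differences in charge, shape or detergent uptake.

Your early replicates will keep one GlcNAc and your later ones won't. Any resulting drop could look like clipping or biological variation.

That 0.2 kDa stub can make an Endo H product run visibly above a PNGase F product in a membrane protein of about 34 kDa. The evidence is narrow, so for your fly protein this is only a suspicion. Before the tube runs out, split one lysate and digest to completion with each enzyme, supplying nonionic detergent ahead of PNGase F. Run them next to each other, lightly and equally loaded, more than once. If Endo H sits consistently higher, your gel resolves one sugar from none, and you should expect two digested heights. If not, expect one.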